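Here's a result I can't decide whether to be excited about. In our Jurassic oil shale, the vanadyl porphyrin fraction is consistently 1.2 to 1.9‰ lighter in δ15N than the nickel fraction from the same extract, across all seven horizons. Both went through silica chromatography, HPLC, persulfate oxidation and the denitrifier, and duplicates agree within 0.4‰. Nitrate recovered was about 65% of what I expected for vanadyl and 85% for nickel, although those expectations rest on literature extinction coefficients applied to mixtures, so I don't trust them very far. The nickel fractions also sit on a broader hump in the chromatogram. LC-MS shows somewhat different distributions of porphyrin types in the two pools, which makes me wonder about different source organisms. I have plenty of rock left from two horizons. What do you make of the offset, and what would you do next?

I'd hold off on excitement, because two artifacts could give this offset, and both would duplicate well. My first suspect is nitrogen in the nickel hump. If a quarter of that fraction's nitrogen were contamination 5 to 8‰ heavier, it would explain both the offset and the recovery gap. Incomplete oxidation of the vanadyl fraction could also yield light nitrate.

With your two spare horizons, I'd do the following:

1. Repurify both fractions on a different stationary phase, collecting whole peaks, and analyze the neighboring hump separately. If nickel gets lighter as it gets cleaner, contamination is implicated.
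2. Check your NaOH concentration, since persulfate consumes base and too little probably limits conversion. Oxidize splits with 0.05 M persulfate in 0.5 M NaOH, which converts pure vanadyl octaethylporphyrin almost completely without UV. Shale fractions may need more help, so also try UV pretreatment and more reagent. If vanadyl yield and δ15N rise together, conversion is the problem. Include nickel and vanadyl octaethylporphyrin standards measured by EA-IRMS.
3. If you can isolate enough, run both cleaned fractions by EA-IRMS. This is the most decisive check, since it bypasses both persulfate and the extinction coefficients.
4. If the offset survives, compare the same porphyrin structure, such as C32 DPEP, in both pools. Agreement would point to different mixtures of compounds, supporting your source idea, while a persistent offset would suggest fractionation during metalation or different timing of formation.

An offset that survives cleanup and combustion would be well worth pursuing.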